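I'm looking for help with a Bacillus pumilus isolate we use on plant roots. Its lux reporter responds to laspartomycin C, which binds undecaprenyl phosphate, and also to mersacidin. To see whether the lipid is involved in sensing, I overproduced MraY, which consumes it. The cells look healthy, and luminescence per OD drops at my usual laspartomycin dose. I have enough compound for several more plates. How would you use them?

Your drop has two possible explanations: less drug-target complex, or cells that report everything more weakly. Overproduction can cause the second even in healthy cultures. Target dependence should change the dose required, because complex concentration is roughly [drug][target]/Kd.

Spend the plates on complete curves, and add a strain designed to accumulate the lipid. MraY is essential, so try partial repression, with a restored-expression control. This may also disturb lipid II, so consult a pathway model if one exists.

Measure an early steady response from zero drug up to the highest noninhibitory dose. Record each plateau, express readings as percentages of that strain's own span, and fit y = 100/(1 + (EC50/dose)^h), with half-maximal dose EC50 and slope h. Compare one-EC50 and separate-EC50 models by F test. Do likewise for mersacidin and a related sensor.

You want a laspartomycin shift with unchanged shape and unaffected controls. If everything simply gets dimmer, report a general effect. Success has varied between labs, and some pools resist manipulation, so check the lipid level before trusting a negative result.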